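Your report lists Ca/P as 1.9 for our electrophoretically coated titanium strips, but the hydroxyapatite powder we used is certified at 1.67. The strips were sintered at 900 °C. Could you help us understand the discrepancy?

The likeliest explanation is measurement bias, assuming the 1.9 came from routine EDS. Quantification assumes a flat, dense sample, and a porous coating analyzed without standards can be off by this much. First check the units, though: 1.67 is the atomic ratio, equivalent to 2.16 by weight, so 1.9 by weight would actually mean about 1.47.

A real change is also plausible at 900 °C. Titanium promotes hydroxyapatite decomposition, and phosphorus can migrate into the metal, leaving a calcium-rich coating containing calcium titanate, calcium oxide or tetracalcium phosphate. This matters most in thin coatings. Phosphorus evaporation is unlikely at that temperature.

The quickest test is to measure your pressed starting powder, an unsintered strip and a sintered strip in one session, all carbon coated. If all three read near 1.9, calibration is responsible, and your powder can serve as the standard. If only the two strips read high, suspect surface texture and remeasure scraped, pressed coating. If only the sintered strip is high, check for new phases by X-ray diffraction and for interfacial phosphorus on a polished cross section.

Should sintering prove responsible, try 800 to 850 °C with a shorter hold, checking that adhesion remains adequate, or add a titania barrier layer. For an independent ratio, use ICP-OES on dissolved coating.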